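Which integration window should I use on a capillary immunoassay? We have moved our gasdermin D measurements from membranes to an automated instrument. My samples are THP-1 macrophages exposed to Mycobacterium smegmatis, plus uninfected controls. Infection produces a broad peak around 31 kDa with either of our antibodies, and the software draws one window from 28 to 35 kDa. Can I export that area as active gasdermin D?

Your window is wide enough to hold two gasdermin D fragments. On gels, mycobacteria-infected THP-1 lysates can show a close pair, only the larger matching the pore-forming fragment. Antibodies can bind both, so their agreement settles nothing about which you have. Support for this is limited, so check directly. Include LPS plus nigericin-treated THP-1 lysate in the same run, and integrate only the resolved peak migrating with its fragment. If your capillaries cannot separate species 1–2 kDa apart, make that comparison on a long-run 12% Bis-Tris gel.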